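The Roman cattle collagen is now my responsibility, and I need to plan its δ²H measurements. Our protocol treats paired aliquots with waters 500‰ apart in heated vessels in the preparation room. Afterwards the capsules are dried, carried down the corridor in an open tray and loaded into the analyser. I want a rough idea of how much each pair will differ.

Can I start from the published 17–25% exchangeable hydrogen? That range misleads when collagen is equilibrated online, in an evacuated autosampler at 60°C for two hours, where about 6% is typical, possibly because moisture cannot re-adsorb. My capsules are treated offline and travel through air, so the older offline figures are the matching ones.

I'll plan as usual on 0.17–0.25 × 500, or about 85–125‰. Since results vary among labs, I'll check that against my first pairs and standards, then correct each sample with its measured fraction.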